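A hasty reader of a bacterial circuit diagram would take saturating repressor to mean no expression. Yet engineered T7 promoters keep working, possibly because polymerase slips in after DNA replication, before the repressor rebinds. Stronger promoters leak more, and models that ignore this exaggerate repression.

Speech researchers face something similar. Software set to remove natural vowel variation from a speaker's headphones can leave about half of it, probably through tracking and filtering errors. If speakers go on correcting their vowels, the corrections may wrongly seem to owe nothing to hearing.

The machinery is unrelated, but in both cases the setting says zero while the system delivers considerably more.

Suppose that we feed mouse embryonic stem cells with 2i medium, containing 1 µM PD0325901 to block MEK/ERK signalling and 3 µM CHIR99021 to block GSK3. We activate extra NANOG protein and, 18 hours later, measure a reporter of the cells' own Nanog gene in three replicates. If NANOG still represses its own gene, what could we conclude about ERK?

The recipe, like the repressor dose or the software setting, records only what was requested. Any ERK activity left over corresponds to the variation still reaching the headphones, and repression that relies on it would be misread as ERK-independent.

Neither analogy tells us when signalling might escape. That is a particular of these cells: CHIR can restore active, phosphorylated ERK from about 8 hours after feeding, even without extra NANOG. Repression in 2i therefore would not establish independence.

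Make the main test 1 µM PD0325901 alone in serum/LIF medium, where suppression can last 24 hours and autorepression can vanish. Adapt cells for two passages, and give each medium its own uninduced control. Not every laboratory gets the same result, so compare phosphorylated and total ERK from both media on one membrane, sampling at 1, 4, 8, 12, 16 and 24 hours.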